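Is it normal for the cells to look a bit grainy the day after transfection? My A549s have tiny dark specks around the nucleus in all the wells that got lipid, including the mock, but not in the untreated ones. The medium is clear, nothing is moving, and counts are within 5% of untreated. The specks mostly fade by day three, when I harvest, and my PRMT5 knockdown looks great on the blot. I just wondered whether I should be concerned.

Yes, that's normal, and I wouldn't be concerned. The specks are most likely lipid complexes taken up into endosomes and lysosomes, which gather around the nucleus. Seeing them in the mock but not the untreated wells points to the reagent, and with normal counts, clear medium and fading by day three, there's no sign of meaningful toxicity or contamination.

Keep the protocol as it is, and compare your PRMT5 knockdown with a non-targeting siRNA at the same lipid dose so that any effect of delivery cancels out. You'd only need to cut back the lipid if a future batch started rounding up, detaching or lagging in growth.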